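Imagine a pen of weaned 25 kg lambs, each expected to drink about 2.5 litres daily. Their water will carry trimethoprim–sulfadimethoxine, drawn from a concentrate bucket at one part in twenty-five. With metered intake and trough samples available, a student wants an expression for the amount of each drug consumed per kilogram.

The usual expression multiplies the sulfadimethoxine dose by the labelled ratio, which assumes equal delivery. But lambs swallow only what arrives, so dose = trough concentration × intake ÷ weight, here concentration × 0.1 L/kg/day. Most trimethoprim can disappear en route while sulfadimethoxine holds near target, probably through precipitation, though the evidence covers one product and system. Neither concentration therefore fixes the other. Measure both in several troughs, before renewal and 1, 4, 8 and 12 hours after. Alternatively, since oral trimethoprim scarcely reaches these lambs' blood, give and measure sulfadimethoxine alone.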